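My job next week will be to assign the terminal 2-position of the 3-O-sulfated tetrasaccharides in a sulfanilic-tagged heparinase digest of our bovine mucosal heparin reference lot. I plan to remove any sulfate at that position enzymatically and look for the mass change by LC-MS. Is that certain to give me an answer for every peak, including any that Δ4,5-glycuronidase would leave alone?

I can trust a conversion, while an unchanged peak earns a slightly weaker call. Glycuronidase won't settle things, because it leaves many of these tetrasaccharides whole even when their 2-OH is free.

So I need 20 milliunits of Δ4,5 2-O-sulfatase, pH 7.0 and 24 hours at room temperature, plus an untreated comparison. Conversion of ΔIs-IIsglu will tell me the sulfatase works. Products may hide under existing peaks, so I'll watch for growth there. I'll mark species that drop 80 Da as 2-O-sulfated, and those resisting both active enzymes as probably unsulfated there.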